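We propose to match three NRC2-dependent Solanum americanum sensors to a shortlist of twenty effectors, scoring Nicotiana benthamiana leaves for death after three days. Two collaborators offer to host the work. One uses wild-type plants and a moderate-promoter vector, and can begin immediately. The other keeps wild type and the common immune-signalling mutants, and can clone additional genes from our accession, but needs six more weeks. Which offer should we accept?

Reviewer's comment: The first route commits you to borrowing the downstream half of a pathway from another species. Borrowed partners do not always stay at rest with a newcomer. Where the fault lies in the pairing, making less of the newcomer may leave it intact, and you need the freedom to change partners.

The borrowed parts here are N. benthamiana's NRC helpers. Some S. americanum sensors, including real resistance proteins, activate them without any effector, even from a moderate promoter. Such a sensor would kill with all twenty effectors, and your best candidate might be dropped as uninterpretable. Too few cases are known to estimate that risk for your three.

I would accept the second offer, because it lets you replace the helpers. Have each sensor expressed alone in wild type and nrc2/3/4. Those that are quiet and functional in wild type can be screened there. Any that kills only wild type needs the knockout, since adding a better helper would not remove the resident ones. Clone your accession's NRCs under 35S and, beginning with NRC2, find one that gives no death with that sensor but works with a known compatible pair. Co-deliver it with the sensor and each effector, starting at an OD600 of 0.2, beside a control lacking effector.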